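When is a control no longer a picture of normal life? Today I read that pacing cultured heart cells with electrical pulses can hide genetic differences in how long each beat lasts. The pulses probably pre-empt a voltage drift through which the lines would otherwise differ.

I also read that slow, sensitive calcium indicators, heavily expressed in the mouse dentate gyrus, raise the neurons' excitability, possibly by buffering calcium, and can bring on seizures. Both tools become part of the physiology, and they do so in the controls too.

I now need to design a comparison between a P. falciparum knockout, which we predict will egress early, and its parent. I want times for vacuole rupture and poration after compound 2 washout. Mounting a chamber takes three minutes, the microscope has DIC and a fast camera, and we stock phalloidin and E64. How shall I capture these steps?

Arresting the last step would make scoring easy, but I'd be interfering with the sequence whose speed I want, and both baseline and contrast could move. Like the indicator, E64 could change my control: it can roughly double the time to vacuole rupture and poration. Like pacing, it might hide my knockout's head start. Its mechanism is unknown, the masking evidence is thin, and labs' results are mixed, so I need my own check.

I'll give both lines five hours in 1 µM compound 2, wash into 37°C medium with phalloidin but no E64, and film rapidly from four minutes. A 30-minute pilot under those conditions will fix the window. Any cell already burst will count as "at or before four minutes", or I'd lose my fastest ones. E64 goes in a separate arm only, and over independent experiments I'll compare the knockout's lead with and without it.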